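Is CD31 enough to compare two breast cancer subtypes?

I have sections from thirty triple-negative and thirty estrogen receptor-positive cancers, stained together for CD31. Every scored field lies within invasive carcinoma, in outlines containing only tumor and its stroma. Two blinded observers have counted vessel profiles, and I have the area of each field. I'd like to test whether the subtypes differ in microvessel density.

Yes, go ahead with those counts. CD31 can mislead when normal breast lobules form one side of a comparison. Most of their capillaries may display CD36 without detectable CD31 or von Willebrand factor, making the normal density look too low. In that setting, and around in situ lesions, you would count validated vessels with either CD36 or CD31.

Your fields all lie inside invasive carcinoma, where vessels are CD31-positive and largely lack CD36. The poorly detected capillary bed belongs to neither group, so it gives you no reason to restain the series.

Apply the same counting rules to both subtypes, rejecting stained plasma cells and excluding necrotic areas. Divide each patient's total count by the area scored, check agreement between observers, and compare the subtypes with one value per patient. Report the difference with a confidence interval as intratumoral CD31 microvessel density.

Laboratories do not fully agree about these marker patterns, so during ordinary slide review, check that recognizable small vessels are stained in both subtypes.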